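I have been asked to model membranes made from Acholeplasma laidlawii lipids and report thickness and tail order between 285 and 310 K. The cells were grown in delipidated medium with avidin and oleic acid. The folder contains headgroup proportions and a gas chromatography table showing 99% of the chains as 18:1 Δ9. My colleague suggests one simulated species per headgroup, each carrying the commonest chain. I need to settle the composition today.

My first question is what that choice would throw away. With a varied natural extract, taking the commonest lipids can raise the saturated share and erase differences in chain length and kink position. The bilayer may then pack too tightly on cooling. In that case I would preserve the measured saturation and consider a more central double bond to compensate. Experience with that substitution varies between groups, so anyone using it should test it against the complete mixture.

Here, however, 99% of the chains are already the same. There is practically no variety to lose, and an all-oleoyl model reproduces the saturation to about one percentage point. My colleague's suggestion is right.

I will give every lipid oleoyl chains, keep the measured headgroup proportions and confirm that I have suitable glycolipid parameters. After adding water and ions, I will equilibrate replicates at four temperatures, allowing the coldest the most time. Once the areas are steady, I will report thickness and order parameters, with uncertainties taken from the replicates.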